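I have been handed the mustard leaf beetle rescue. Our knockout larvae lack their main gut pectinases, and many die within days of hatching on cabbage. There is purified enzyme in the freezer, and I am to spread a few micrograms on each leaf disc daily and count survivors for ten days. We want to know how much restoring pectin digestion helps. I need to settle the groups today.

My first instinct is enzyme against buffer, with a few larvae on boiled enzyme as a second blank. But these larvae struggle to reach protein inside cabbage cells, so even boiled enzyme could feed them enough to save some. I will provisionally put that group halfway between the others and rear enough larvae to resolve the smaller gaps. I will also add albumin at equal mass. Active versus boiled then measures catalysis, while albumin versus buffer measures nourishment. The halfway guess rests on little evidence, so I will pilot it.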